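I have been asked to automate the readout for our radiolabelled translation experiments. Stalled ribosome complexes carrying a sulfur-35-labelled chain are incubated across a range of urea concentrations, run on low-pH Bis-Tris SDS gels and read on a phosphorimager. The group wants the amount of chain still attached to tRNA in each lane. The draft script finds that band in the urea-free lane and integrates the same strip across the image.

I can't trust that strip. Intermediate urea concentrations can leave peptidyl-tRNA running faster even after SDS is added, and changing the detector won't alter that. The script could report a displaced band as chain release. I'll make it find the peak in each lane. To confirm the assignment, I'll run portions digested with RNase A after incubation. A level free-chain row would tie any displacement to the tRNA and argue against cleavage or unfolding as its cause. The effect has been described in just one protein system, so I'll measure its extent on our gels.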